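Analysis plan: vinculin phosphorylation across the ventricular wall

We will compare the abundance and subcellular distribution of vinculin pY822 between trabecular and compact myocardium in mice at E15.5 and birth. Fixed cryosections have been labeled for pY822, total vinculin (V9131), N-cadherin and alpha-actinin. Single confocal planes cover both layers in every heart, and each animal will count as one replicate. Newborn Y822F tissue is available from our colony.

Convention would have us accept only phospho-signal that coincides with total vinculin. We will not apply that filter, because pY822 in developing myocardium is largely in cytoplasmic puncta undetected by V9131. Conformational masking is a possible but unproven explanation.

Abundance will be the background-subtracted pY822 mean over entire cardiomyocytes, identified by alpha-actinin. Distribution will be the mean at N-cadherin junctions divided by the cytoplasmic mean. Identically stained Y822F sections will set the threshold, and loss of puncta in that tissue will be our criterion for specificity.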